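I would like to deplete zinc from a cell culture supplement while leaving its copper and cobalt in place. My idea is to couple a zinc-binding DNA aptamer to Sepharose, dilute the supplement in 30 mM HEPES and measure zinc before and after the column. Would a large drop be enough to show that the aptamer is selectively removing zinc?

No, because a column can retain metal without recognising it. In that buffer, lead aptamer Sepharose fails to separate lead from cadmium and cobalt, and control DNA holds lead as well. Your zinc column could behave similarly.

Make a matching poly-T column and screen media on both. One candidate is 5 mM MgCl₂ alone, pH 6.0, which lowers background lead binding in clean solution, conceivably by taking up nonspecific sites. For zinc, treat it as a starting point. Watch copper closely, since it binds even control DNA in this medium.

For each candidate, condition 30 mg of sorbent with 5 mL, load 1 mL of adjusted supplement and wash five times with 1 mL, all at 4 °C. Strip at room temperature with three seven-minute soaks in 250 µL of 1 mM EDTA, pH 6.0. Run spiked and unspiked supplement, measuring zinc, copper and cobalt in every fraction.

Your product is the flow-through, so scale up only in a medium where zinc passes through poly-T, stays on the aptamer and leaves the other two metals in solution.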